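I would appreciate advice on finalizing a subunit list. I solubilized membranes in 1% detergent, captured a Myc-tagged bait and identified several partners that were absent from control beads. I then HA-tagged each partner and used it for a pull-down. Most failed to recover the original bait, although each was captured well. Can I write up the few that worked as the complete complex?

Your exclusions would all rest on failed reverse pull-downs, which genuine membrane subunits can also give. Let native gels lead instead.

1. Find mild solubilization conditions that give a sharp bait band on native PAGE. This plan requires the complex to survive the gel.
2. Run the candidates beside the bait and probe both tags. Include untagged cells, since anti-HA background can resemble a large complex.
3. Wherever a candidate's band is missing, lower the detergent stepwise before retagging, rejecting it or labeling it an associated protein. Your 1% could strip it while leaving everything else assembled.
4. Repeat both pull-downs with negative controls, loading about 1% of input, 3–10% of eluate for the captured protein and the remainder for its partner.
5. List as subunits those with reproducible co-migration and specific recovery in either direction. Co-migration alone is provisional, and recovery alone after titration indicates association.

Labs have had mixed results, so test borderline assignments by depleting a known subunit and following the candidate on native and denaturing blots.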